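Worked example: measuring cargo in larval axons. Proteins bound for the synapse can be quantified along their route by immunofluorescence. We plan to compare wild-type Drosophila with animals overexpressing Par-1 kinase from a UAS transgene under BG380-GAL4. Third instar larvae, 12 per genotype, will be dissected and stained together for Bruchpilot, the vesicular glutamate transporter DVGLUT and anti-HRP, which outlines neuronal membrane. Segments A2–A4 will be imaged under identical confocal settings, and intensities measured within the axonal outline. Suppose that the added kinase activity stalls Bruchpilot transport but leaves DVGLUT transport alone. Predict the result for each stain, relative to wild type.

Bruchpilot is made in motor neuron cell bodies and normally passes through the segmental nerves in small amounts on its way to active zones, so wild-type axons stain faintly. If transport stalls while synthesis continues, cargo collects along the route. Reduced delivery therefore shows up as more signal in the axon.

One concern is whether the anti-HRP outline is equivalent in both genotypes. If Par-1 thickened the nerves or changed membrane staining, intensity per area, or any ratio to HRP, could shift without a change in cargo. The outline also includes sensory axons, which dilute the motor neuron signal. However, that dilution should be similar in matched segments, and hiding bright accumulations against a faint baseline would take a large change in nerve size. A selective transport defect gives little reason to expect one, and your HRP area and DVGLUT measurements would reveal it.

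The other difference is that the experimental larvae carry GAL4 and a transgene insertion, whose effects do not cancel against plain wild type. A driver-only control is useful for attributing the result to Par-1, but background effects are likely to be modest and are unlikely to produce conspicuous accumulations of one cargo alone. Staining together and using identical settings deals with the main technical differences, provided the brightest puncta are not saturated.

You should therefore expect Bruchpilot intensity to be clearly higher than in wild-type axons, with more numerous and brighter puncta along the nerves in A2–A4. DVGLUT should be about the same as wild type, since its vesicles keep moving, and anti-HRP intensity and outline should also be essentially unchanged. Bruchpilot relative to either marker will rise. If you also image the neuromuscular junctions, Bruchpilot will probably be reduced there, although the size of neither change can be predicted from the information given.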